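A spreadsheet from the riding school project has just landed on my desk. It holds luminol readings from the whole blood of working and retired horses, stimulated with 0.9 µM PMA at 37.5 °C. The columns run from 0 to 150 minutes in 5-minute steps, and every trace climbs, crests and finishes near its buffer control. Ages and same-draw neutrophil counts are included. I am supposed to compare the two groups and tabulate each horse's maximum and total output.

Can I take the largest value in each row as the real peak? I couldn't if someone had stopped at half an hour, as one might for mammals that peak within 10–15 minutes. In horses, these conditions seem to put the peak at about 50–60 minutes, which is why at least 90 minutes of data are wanted. A trace cut off on its way up understates both height and area.

Here the recording lasts 150 minutes and every trace has come back down. The whole response is in the file, so I can analyse it in the ordinary way without repeating anything.

I'll scale each row by its neutrophil count. My primary test, chosen before looking at group differences, will be a mixed model of the full curves, with group, categorical time, their interaction, a random horse intercept and autoregressive errors. I'll assess age by BIC, since the retired horses may well be older. The row maxima and trapezoidal areas will go into the requested table as supporting summaries.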